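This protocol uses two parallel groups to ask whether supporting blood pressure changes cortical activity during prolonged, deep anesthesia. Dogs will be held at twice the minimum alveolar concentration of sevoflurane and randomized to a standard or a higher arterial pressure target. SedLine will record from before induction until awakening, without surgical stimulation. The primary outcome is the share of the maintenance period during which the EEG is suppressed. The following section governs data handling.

No epoch will be rejected solely for its artifact percentage. SedLine can flag heavily suppressed canine EEG in the absence of movement, so automatic rejection could strip more data from the more suppressed group and shrink a real difference.

An assessor blinded to allocation will view synchronized raw EEG, suppression ratio, muscle activity and artifact. Nearly flat segments with minimal muscle activity and acceptable impedance will count as suppression. Segments showing movement or electrode failure will be excluded. Unflagged segments will receive the same reading, since heavy suppression also occurs with little artifact.

Each dog's outcome will be scored from the trace as 100 × suppressed time / total time and checked against the monitor's value before groups are averaged. We will plot artifact against suppression and muscle activity within dogs, report losses by group, and repeat the analysis without exclusions.

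Mean artifact at peak suppression may greatly exceed the awake baseline with sevoflurane, whereas it can fall below baseline with isoflurane or propofol. Because this pattern is unexplained and weakly established, pilot sessions will test whether flags appear at depth and clear on lightening with the electrodes undisturbed.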